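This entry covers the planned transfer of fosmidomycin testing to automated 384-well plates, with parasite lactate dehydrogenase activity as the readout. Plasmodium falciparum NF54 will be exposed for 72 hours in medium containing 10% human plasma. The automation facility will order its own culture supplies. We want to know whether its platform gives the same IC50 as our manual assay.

1. **Give both platforms the same plasma lot at 10%.** This matters most. Parasites salvage plasma lipid through their prenol kinase and partly withstand fosmidomycin, so that the IC50 is about threefold lower once the lipids are gone. Geranylgeraniol is the leading candidate for the active lipid. With separate supplies, a difference in medium could be blamed on the robot.

2. **Do not qualify a substitute by growth alone.** Untreated parasites can do without salvage, so equally productive media can give unequal IC50s.

3. **Prepare a matched portion to measure the lot's effect.** Solvent-extract 20 mL of the same donor's plasma. Dialyze overnight against 5 L of 0.9% saline so that solvent does not reach the cultures.

4. **Use that portion at 10%, adding 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the medium.** Extraction also takes out lipids needed for growth.

5. **Run whole and extracted plasma together for 72 hours, on three occasions.** Use the same red cells and enzyme readout, with drug-free wells for each medium, so that poor growth is not mistaken for greater potency.

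6. **Compare the paired IC50s.** If extraction consistently lowers the value while untreated growth is similar, record both. This demonstrates a medium effect, but leaves open which lipid is involved and whether processing contributed. If they match within assay error, retain the usual medium for this lot, bearing in mind that both arms may still support salvage.

7. **Use an existing prenol kinase knockout, if available, when you need a baseline without this salvage.** Extracted plasma and AlbuMAX I cannot serve, because losing the kinase increases sensitivity in both.

8. **Judge the platforms on matched medium only.** Pooling media would confound the comparison. Log the lipid source, lot and concentration, and approve the transfer if the IC50s agree within assay error.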